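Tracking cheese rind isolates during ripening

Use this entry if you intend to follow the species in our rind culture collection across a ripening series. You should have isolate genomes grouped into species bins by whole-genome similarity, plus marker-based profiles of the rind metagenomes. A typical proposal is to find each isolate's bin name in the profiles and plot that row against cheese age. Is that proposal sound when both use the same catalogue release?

A hurried plot could show a false absence or another bin's curve. Profilers can rename human gut bins consistently; evidence is sparse, so treat this as a possibility in rinds.

1. Simulate reads from a few random genomes per bin, covering all bins, since any might disagree.
2. Profile each with the rind pipeline unchanged, because labels may depend on its configuration.
3. Where members disagree, test them all and check contamination, since one label may not fit.
4. Adopt unanimous alternatives, because they predict the reported row. Although the downstream benefit is unproven, plot by profiler label.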